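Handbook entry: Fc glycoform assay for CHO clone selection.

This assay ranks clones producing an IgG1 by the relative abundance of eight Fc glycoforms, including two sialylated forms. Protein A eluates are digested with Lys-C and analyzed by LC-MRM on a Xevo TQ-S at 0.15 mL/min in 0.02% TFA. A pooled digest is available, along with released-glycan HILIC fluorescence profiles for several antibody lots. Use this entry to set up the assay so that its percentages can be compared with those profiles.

Spend most of your effort on step 4. Sialylated glycopeptides can break into smaller glycoforms during spraying and drying, and reducing cone voltage may do nothing to prevent it.

1. Use the m/z 138 oxonium product, checking it against 204 and 366. Product choice can improve sensitivity more than voltage adjustment.

2. Establish a measure of damage. Within a sialylated parent's elution window, record its area P and the area D in the channel for one fewer sialic acid. Compute F = D/(D + P). Resolve the native smaller form or inject a pure standard, because native material would otherwise count as damage.

3. Begin at about 3 kV capillary, 350–450 °C, 400 L/h desolvation gas, 40–50 V cone and 50–60 V offset. These are gentle starting conditions for the quadruply charged Lys-C glycopeptide.

4. Run all eight low and high combinations of temperature, gas flow and capillary voltage, plus replicated center points. The combinations reveal interactions, and the replicates estimate noise. Fit F and parent area, then select a region with minimal F and sufficient signal. Expect reductions in heat and gas to help most. Recheck F whenever faster chromatography calls for more gas.

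5. Test cone voltage and offset, and tune them for signal if F is unchanged. Always look at the size of F, since a constant value can still be high.

6. For each glycoform in a reference lot, calculate k = HILIC fraction/MRM fraction. Report sample fractions as kA/Σ(kA), where A is peak area. This is needed because even intact glycoforms respond unequally.

7. Validate with lots that played no part in calculating k, since the calibration lot agrees by construction. If sialylated forms read low, revisit step 4.

Support for these settings is limited to one instrument model and backbone, and the bias has no established general size. Measure F afresh for tryptic peptides, other sources or more extreme voltages, where the cone may matter.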